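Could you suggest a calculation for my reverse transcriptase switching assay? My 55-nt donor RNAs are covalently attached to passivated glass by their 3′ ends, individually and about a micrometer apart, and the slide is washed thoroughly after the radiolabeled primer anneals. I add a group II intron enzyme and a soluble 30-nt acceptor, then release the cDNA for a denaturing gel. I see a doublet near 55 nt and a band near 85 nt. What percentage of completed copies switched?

Use the band intensities directly. Length becomes misleading when the enzyme can jump to a second donor, or when free primer initiates at template ends, because either can give long products without an acceptor switch. Your donors are anchored much too far apart to reach one another, and the wash removes free primer.

Subtract background, measure the whole 55-nt doublet as U, and measure the 85-nt band as S. Report 100 × S / (U + S). Leave out primer and incomplete copies, and make no length correction, since each cDNA carries one label.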